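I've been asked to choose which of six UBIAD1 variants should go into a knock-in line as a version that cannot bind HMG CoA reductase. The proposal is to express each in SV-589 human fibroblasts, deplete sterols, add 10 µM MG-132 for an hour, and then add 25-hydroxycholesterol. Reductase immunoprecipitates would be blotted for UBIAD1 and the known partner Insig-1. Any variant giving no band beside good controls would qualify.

Months of editing would rest on a missing band, so I need conditions that favor seeing it. With sterols in SV-589 cells, MG-132 decreases co-precipitation of normal UBIAD1 even as it spares reductase from the proteasome and strengthens Insig-1. If the variants share that response, a weak binder could pass for a nonbinder.

I'll run the panel without MG-132, using 1 µg/ml 25-hydroxycholesterol for 45 minutes. I'll also keep out geranylgeraniol, a lipid that inhibits the binding. Each run gets wild-type UBIAD1, control IgG and input lanes, and I'll score UBIAD1 above background. Thinner reductase and Insig-1 bands are the price.

My supervisor asks, "How much can we lean on that change, and what if the blots are unreadable?"

We can count on better recovery of normal UBIAD1 in these cells, but each variant has to show its own behavior. If reductase is too scarce to interpret, my first attempt will be to scale up the cultures. I'll nominate only a well-expressed variant that repeatedly goes undetected without the drug, while reductase and the wild-type control come down clearly.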